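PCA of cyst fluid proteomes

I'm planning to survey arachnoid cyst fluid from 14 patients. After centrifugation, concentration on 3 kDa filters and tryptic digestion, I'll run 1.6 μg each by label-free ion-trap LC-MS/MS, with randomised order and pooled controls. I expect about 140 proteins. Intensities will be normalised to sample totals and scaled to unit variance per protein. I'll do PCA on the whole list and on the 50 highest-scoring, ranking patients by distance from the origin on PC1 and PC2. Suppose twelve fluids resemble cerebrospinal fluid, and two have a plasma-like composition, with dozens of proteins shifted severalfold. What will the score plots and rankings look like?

Both score plots should show the two plasma-like fluids well separated from the other twelve along PC1, and those two patients should head both rankings. The twelve will form a cluster slightly to the opposite side of the origin, spread mainly along PC2. The order of the top two may swap between analyses, and the order of the remaining twelve will be much less stable.

PC1 captures the largest pattern of shared variation, and dozens of proteins shifting severalfold in the same two samples provide a strong one. Because the data are centred, the two will lie on average about six times as far from the origin along that axis as the centre of the twelve. PC2 will reflect smaller individual or technical differences, possibly including a difference between the two outliers.

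Loading equal amounts and normalising to totals removes the much higher total protein concentration of plasma-like fluid, but the compositional difference survives. Proteins such as apolipoprotein B and fibrinogen should be relatively enriched, while cystatin C and prostaglandin D synthase should be relatively depleted. Unit-variance scaling gives noisy, weak proteins equal weight, but their largely uncorrelated scatter is unlikely to outweigh so many coordinated changes.

The 50 highest-scoring proteins will mostly be abundant and well measured, and they should include many that distinguish plasma from cerebrospinal fluid. That plot should therefore show the same split, perhaps more cleanly, although its axes may be flipped because their signs are arbitrary.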